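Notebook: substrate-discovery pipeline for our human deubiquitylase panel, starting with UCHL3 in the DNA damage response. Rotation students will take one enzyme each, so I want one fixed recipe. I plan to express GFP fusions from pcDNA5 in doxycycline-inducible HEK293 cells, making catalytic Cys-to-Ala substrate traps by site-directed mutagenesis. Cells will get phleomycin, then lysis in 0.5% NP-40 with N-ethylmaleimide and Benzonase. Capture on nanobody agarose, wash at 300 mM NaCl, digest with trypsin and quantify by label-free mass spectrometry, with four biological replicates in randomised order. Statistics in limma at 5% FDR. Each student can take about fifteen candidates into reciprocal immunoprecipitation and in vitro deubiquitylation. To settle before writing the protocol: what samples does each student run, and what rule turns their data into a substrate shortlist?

Substrate trapping works when an inactivated enzyme holds its target through contacts that identify that particular protein. Many deubiquitylases instead draw most of their binding energy from ubiquitin. A Cys-to-Ala mutant may therefore fill with free ubiquitin or collect unrelated conjugates, while true substrates wash away. UCHL3 is a particular concern because it binds free ubiquitin well and its crossover loop favours small or flexible attachments. Selecting solely on enrichment in trap over wild type could thus both admit bystanders and discard substrates.

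Other risks are better covered. N-ethylmaleimide limits deubiquitylation after lysis, Benzonase reduces bridging through nucleic acids, and inducible expression allows bait levels to be matched. Gentler washing might retain more partners, but would not make ubiquitin binding selective. Reciprocal immunoprecipitation could simply repeat the same artefact, and purified enzymes can cleave conjugates they never process in cells. The shortlist therefore needs evidence of activity in cells. Any JAMM metalloproteases in the panel lack a catalytic cysteine and fall outside this recipe.

Each student should run GFP alone, wild type and trap, with and without phleomycin, giving 24 pulldowns across four replicates. The one addition is diglycine-remnant profiling of the twelve phleomycin-treated samples, using denatured aliquots and correcting for protein abundance. Shortlist proteins with a site reduced at least twofold by wild type relative to both GFP and trap, at 5% FDR. Rank first those also enriched over GFP with either bait, then order by damage-dependent binding and effect size, taking up to fifteen without padding the list. Trap enrichment should be neither required nor sufficient. Indirect effects remain possible, and NEDD8, which UCHL3 also recognises, leaves the same remnant, so these remain candidates until tested in vitro. Confidence is fairly high that trapping alone risks misleading students, and moderate that this rule will yield substrates for any given enzyme.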